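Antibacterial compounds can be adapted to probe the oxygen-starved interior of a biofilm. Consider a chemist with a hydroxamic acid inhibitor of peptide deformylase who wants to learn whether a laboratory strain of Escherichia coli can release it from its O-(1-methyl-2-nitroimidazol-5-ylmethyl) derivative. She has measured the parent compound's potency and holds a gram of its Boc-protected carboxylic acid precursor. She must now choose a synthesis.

Make the protected hydroxamic acid first, and attach the mask afterward. Coupling the acid to a ready-masked hydroxylamine works for nitrobenzyl groups, but the nitroimidazole reagent is unstable. Use carbonyldiimidazole followed by hydroxylamine hydrochloride, then treat the isolated product with sodium hydride (1.0–1.1 equivalents, dry DMF, −5 °C, 20 minutes). Add equimolar chloromethyl nitroimidazole, a potent alkylator, and allow 18 hours at room temperature. O-alkylation can give about 70–85%, although this scaffold needs its own pilot and carbon NMR confirmation. Work on a small scale without heating, because sodium hydride in DMF risks thermal runaway.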